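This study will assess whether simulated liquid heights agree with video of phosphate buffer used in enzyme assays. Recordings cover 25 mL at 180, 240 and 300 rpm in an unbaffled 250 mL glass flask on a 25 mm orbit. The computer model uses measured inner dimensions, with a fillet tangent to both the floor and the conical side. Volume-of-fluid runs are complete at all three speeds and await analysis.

A corner between a model's base and cone can depress the crest and tail, but this fillet is tangent, so the existing runs will be analysed without rebuilding. We will plot the height of the 0.5 liquid fraction against angle from the centrifugal force, stepping from 0.05 towards 1 mm off the wall until the outline stabilises. Leading edge, crest and tail will each be compared with the video. Crests that match or fall up to 3 mm low will be accepted. The tail, which blends into the film, will count least.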